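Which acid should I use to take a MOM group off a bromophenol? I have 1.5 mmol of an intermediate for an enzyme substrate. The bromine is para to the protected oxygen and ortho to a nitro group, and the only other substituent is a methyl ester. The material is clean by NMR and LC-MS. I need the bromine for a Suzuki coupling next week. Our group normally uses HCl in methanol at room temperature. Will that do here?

Yes, use your usual methanolic HCl.

The aryl bromides that give trouble with this reagent are very electron-rich, particularly those with bromine para to the emerging hydroxyl and ortho to a dialkylamino group. Acid probably protonates the carbon bearing bromine, allowing halide to carry the bromine away. With HCl, this can give both the debrominated arene and the aryl chloride, so those substrates are better treated with HBr made from acetyl bromide in methanol.

The nitrogen next to your bromine belongs to a nitro group. Together with the ester, it withdraws enough electron density that the ring will not be protonated at carbon under these mild conditions, even once the phenol is free. Changing the acid would gain you nothing.

Dissolve the compound in about 15 mL of methanol, add your normal charge of HCl, and stir at room temperature until TLC shows that the starting material has gone. Evaporate, confirm the product by routine NMR and LC-MS, and carry on to the coupling.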